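A neurologist who sees low spinal fluid proteins alongside freer water movement in white matter would naturally infer a shared disease process. Yet big ventricles, the brain's fluid chambers, possibly produce both, thinning the proteins and mixing fluid into the image.

Someone watching mice with spinal cord compression might equally take short strides for weakness. But animals with better motor capacity can step shorter, probably because they hurt more. Either reading risks crediting one property with another's contribution.

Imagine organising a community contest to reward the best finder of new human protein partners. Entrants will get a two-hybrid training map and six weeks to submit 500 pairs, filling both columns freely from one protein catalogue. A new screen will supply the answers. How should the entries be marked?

Entrants can choose the difficulty of their own questions, and that choice moves a success rate independently of talent. Where the neurologist has ventricles and the mouse has pain, the contest has the share of rows naming one protein twice. Self-interactions are tens of times denser than other interactions, so an entry packed with them could take the prize with scarcely a new partner. The new screen would duly confirm its homodimers.

Run two categories. Require 500 pairs of different proteins, absent from training, and award the partner prize on their precision alone. Count self-pairs in every submission and have them replaced. Mark self-interaction lists separately, against random self-pairs and those ranked by their number of training interactions.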